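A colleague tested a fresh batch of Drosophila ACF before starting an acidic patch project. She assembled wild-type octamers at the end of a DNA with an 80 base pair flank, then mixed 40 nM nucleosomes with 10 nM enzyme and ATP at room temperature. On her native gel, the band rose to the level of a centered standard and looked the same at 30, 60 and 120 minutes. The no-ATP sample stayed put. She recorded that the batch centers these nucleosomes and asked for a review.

A native gel shows where an octamer was at the moment of sampling, so a centered band can represent either a destination or a stage in a longer journey. The second possibility matters when an ISWI enzyme acts on a nucleosome with one defective acidic patch and the intact patch facing the flank. That octamer continues toward the far end, and with limiting enzyme it can take overnight to days to do so. One would then sample to about 90 hours and run excess enzyme in parallel.

Her enzyme is limiting, but her octamers are wild type, with both patches intact. There is no patch asymmetry to drive them past the middle, and centering is the expected outcome. Her short course is appropriate, and the review can follow the routine steps.

1. Check that the starting lane contains mainly end-positioned nucleosomes and that the image is not saturated.
2. Confirm that the no-ATP sample was incubated for the full two hours. Its unchanged band then shows that the shift requires ATP.
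3. Compare the product with the centered standard on the same gel, as she has done.
4. Subtract background, and divide the centered, end-positioned and free DNA signals by the total in each lane.
5. Plot those fractions against time to confirm the plateau that is visible by eye, and check that free DNA is not accumulating appreciably.
6. Repeat the assay on the same schedule, and file the concentrations, temperature and curves with the batch record.

Her conclusion stands as written. This batch centers wild-type nucleosomes, and she needs neither a multi-day incubation nor an excess-enzyme reaction to say so.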